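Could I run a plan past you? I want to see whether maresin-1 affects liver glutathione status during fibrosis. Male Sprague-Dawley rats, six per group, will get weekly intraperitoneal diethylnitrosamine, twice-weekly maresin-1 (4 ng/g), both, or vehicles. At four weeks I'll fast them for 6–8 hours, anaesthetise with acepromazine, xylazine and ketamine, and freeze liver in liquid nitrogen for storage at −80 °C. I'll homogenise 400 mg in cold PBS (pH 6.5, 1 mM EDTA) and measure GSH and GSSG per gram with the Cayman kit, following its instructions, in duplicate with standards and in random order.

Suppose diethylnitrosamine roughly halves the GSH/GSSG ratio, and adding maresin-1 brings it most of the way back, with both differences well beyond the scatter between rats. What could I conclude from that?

If this result were wrong despite good standards and duplicates, the fault would most likely lie between thawing the liver and removing its protein, a stage the standards never experience.

One possibility is uneven loss of glutathione. Diethylnitrosamine can induce gamma-glutamyl transferase, which degrades it, so injured livers might lose more in the homogenate. However, halving the ratio this way would require destroying about half the GSH while sparing GSSG. Liver contains several micromoles per gram, the buffer is cold and well below the enzyme's optimum pH, and the kit procedure includes centrifugation and acid deproteination. Loss on that scale is unlikely with prompt handling. Losses affecting both forms equally, like dilution of tissue by collagen, cancel in the ratio.

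Oxidation during preparation needs less to matter. At a true ratio of 100, converting about 2% of GSH to GSSG halves it, and the kit's thiol masking comes only after deproteination. Some oxidation is therefore likely, and the absolute ratios will probably be below those in living liver. But cold, mildly acidic buffer with EDTA slows the reaction, and random order spreads handling delays across groups. A shared GSSG background tends to compress differences. Creating this pattern would require extra oxidation specifically in diethylnitrosamine samples, largely absent with maresin-1, despite chelation of the metals most likely to drive it. That is less likely than a real shift from a compound whose metabolism causes oxidative injury. Fasting and anaesthesia are likewise shared by all groups.

The reasonable conclusion is that diethylnitrosamine shifts liver glutathione towards a more oxidised balance and that maresin-1 largely prevents this at four weeks in male rats. The separate GSH and GSSG values will show whether depletion, accumulation of the oxidised form or both are responsible, and the maresin-only group will show any baseline effect. The result would not distinguish direct action on glutathione metabolism from reduced liver injury, and any claim about fibrosis needs histology or collagen measurement.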